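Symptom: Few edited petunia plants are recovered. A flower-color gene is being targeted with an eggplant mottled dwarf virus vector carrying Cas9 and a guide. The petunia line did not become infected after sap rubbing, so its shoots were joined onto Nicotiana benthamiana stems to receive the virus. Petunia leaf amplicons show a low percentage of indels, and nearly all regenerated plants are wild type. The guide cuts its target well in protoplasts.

**Likely cause:** Suspect graft orientation first. A growing scion looks like the best sink for virus, yet tobacco edits about three times better as the rootstock, probably through more extensive infection. Evidence is slim even in tobacco, so test both orientations in petunia. The conditions below are tobacco starting points.

**Remedy:**

1. Work under insect-proof containment, using healthy plants six to eight weeks old with matching stems.
2. Decapitate the petunia, retaining several leaves and axillary buds. Split the stem about 1 cm, insert an N. benthamiana wedge, and wrap. Prepare reverse grafts alongside.
3. Heal for seven days at 27°C and 80% humidity under continuous light. Move to 25°C with 16-hour days.
4. Rub fresh vector-infected N. benthamiana sap onto two N. benthamiana leaves per graft, then rinse.
5. Keep the rootstock side shoots. Allow roughly two weeks for donor symptoms and two more for the recipient.
6. About a week after systemic infection, collect young, symptomatic petunia leaves.
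7. Calculate indel reads ÷ total reads for every target copy. Choose the orientation and leaves with the highest values.
8. Culture sterilized discs without selection on Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks, adapting the medium if necessary. Root without hormone for about three weeks.
9. Raise extra shoots. Infected cells seem to regenerate poorly, so provisionally take the edited fraction as half the leaf frequency. Divide the plants wanted by that fraction and add a margin. Six plants from leaves at 40% require about 30 shoots before the margin, and complete knockouts require more. Revise this using your first genotypes.
10. Genotype all copies and test for virus by RT-PCR. Keep infected, edited plants, then self them and confirm inheritance and virus loss in the progeny, since chimeric edits may not transmit.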